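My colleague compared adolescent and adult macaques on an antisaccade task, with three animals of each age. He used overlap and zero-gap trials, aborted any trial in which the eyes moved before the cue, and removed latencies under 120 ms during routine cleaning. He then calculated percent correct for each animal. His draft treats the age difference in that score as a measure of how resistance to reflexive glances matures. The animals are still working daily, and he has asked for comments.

The draft's interpretation needs trials that this design mostly excludes. In macaque gap tasks, capture is strongest for saccades starting about 100 ms after the cue. Overlap and zero-gap responses nearly all start beyond 150 ms, and the cleaning removed the earliest of the rest. The remaining score largely reflects lapses, mixed with response timing and the tail of capture. Restoring the deleted trials is worthwhile, but these sessions will probably support only a plateau estimate.

I recommend collecting new data as follows.

1. Above all, stop penalizing early movements. Turn off the spot after roughly 1,000 ms of fixation and accept saccades from that moment. Mix 100 ms gaps, and occasionally 200 ms gaps, unpredictably among the existing conditions, using a 100 ms cue.
2. Train both ages to stable performance, since practice can resemble maturation. Adjust the gaps and deadline until saccade onset minus cue onset covers 0–300 ms, particularly 70–170 ms. Record several thousand trials per animal, with fast guesses included.
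3. Treat first saccades within 45° of the goal as correct and those within 45° of the cue as errors. Present intermediate directions separately.
4. For each animal, combine conditions and graph correct / (correct + errors) against that interval in sliding 20–40 ms bins. Fit the maximum of a rising sigmoid and one falling from 0.5.
5. Lead with the time at which accuracy recovers to 75%. Add capture, the mean of max(0, 0.5 − accuracy) over one fixed early window. Calculate lapses as one minus accuracy only where each age group's curve has leveled off.
6. Obtain intervals by bootstrapping trials, show every animal, and repeat with different angular windows.

This pattern has not been consistent across labs, so he should check that his own curves begin near chance and contain a well-sampled dip. Earlier recovery or a shallower dip in adults would support his interpretation. A higher plateau alone would point to more dependable use of the rule.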